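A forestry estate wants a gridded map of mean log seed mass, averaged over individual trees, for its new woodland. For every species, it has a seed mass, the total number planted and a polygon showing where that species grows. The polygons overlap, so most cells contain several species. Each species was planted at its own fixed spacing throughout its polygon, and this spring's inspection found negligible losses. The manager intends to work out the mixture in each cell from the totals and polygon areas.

Begin with the quantity wanted. If a cell contains n trees of a species with log seed mass t, the mean over trees is Σnt/Σn.

Let that species have N trees in a polygon of area A, of which area a falls in the cell. Then n = (N/A)ar, where r is the ratio of local density to the species' average density. Using (N/A)a as a weight amounts to assuming that r equals 1.

For wild species across broad ranges, r is unknown and varies enormously, so these weights can be badly wrong. Meanwhile, the true mean differs from the plain species mean by Cov(n,t)/mean(n), with the covariance taken across the cell's species. When abundance is nearly unrelated to the trait, that term tends to be small, and equal weights are the safer start.

On this estate, however, fixed spacing and negligible losses make r essentially 1 throughout every polygon. The manager's approach therefore recovers the real numbers. Calculate w = (N/A)a for each species in each cell, and map Σwt/Σw.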